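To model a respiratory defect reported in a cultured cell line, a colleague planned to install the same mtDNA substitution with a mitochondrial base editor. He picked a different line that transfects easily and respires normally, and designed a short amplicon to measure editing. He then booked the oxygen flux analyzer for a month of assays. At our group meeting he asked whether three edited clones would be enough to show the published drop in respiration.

The number of clones matters less than the mitochondrial genome they all inherit. An editor leaves the recipient's other variants in place, and one of those could determine whether the substitution does any harm. Normal respiration before editing cannot exclude this, and neither can a short amplicon.

Drosophila provides the precedent. CoI T300I is lethal at 29 °C when CoIII has leucine at position 109, although that leucine causes no trouble alone. The proline carried by most stocks, including the w1118 tested, rescues the mutant.

Our review recommended that he first compare the complete mtDNA coding regions of the reported line and his own candidate cultures. He should edit cells with the original haplotype, or the closest match carrying any known required variant. Afterward he should verify the edit, its proportion and the background, and pilot respiration against unedited cells of the same parentage. Only then should he predict an effect or commit a month to it.

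The fly pair does not show how common such interactions are, and nuclear differences could also matter. Editing both haplotypes in one nuclear background would test his case.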